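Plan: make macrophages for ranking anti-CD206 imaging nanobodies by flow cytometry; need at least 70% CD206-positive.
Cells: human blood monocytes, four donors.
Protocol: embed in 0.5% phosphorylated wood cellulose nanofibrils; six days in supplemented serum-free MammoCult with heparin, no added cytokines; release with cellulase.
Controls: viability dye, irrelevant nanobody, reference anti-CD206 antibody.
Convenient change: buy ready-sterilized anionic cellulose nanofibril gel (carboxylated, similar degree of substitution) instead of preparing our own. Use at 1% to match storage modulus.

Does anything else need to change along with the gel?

Flow cytometry will register nanobody fluorescence on whatever cells emerge from the gel. For that signal to rank CD206 binders, the monocytes must survive, become macrophages, express abundant CD206 and retain it through release. The substitution is meant to preserve this sequence by matching stiffness and approximate charge.

The detection end is reasonably protected. The viability dye excludes dead cells, the irrelevant nanobody measures nonspecific binding, and the reference antibody establishes the positive fraction. Four donors cover some biological variation. These controls would reveal a failed culture, however, only after six days and the loss of the cells.

The weak link is what makes the monocytes express CD206 in the first place. The medium contains no serum or added cytokines, and MammoCult is not formulated to drive macrophage differentiation. Any success of the original protocol therefore plausibly depends on the material itself. Matching storage modulus preserves that signal only if the signal is mechanical. Phosphate and carboxylate groups differ in calcium binding and protein adsorption even at similar substitution, while doubling the solids changes pore size and surface area. A different manufacturing process may also change trace immunostimulatory contaminants, which sterilization does not necessarily remove. The purchased gel might still work, but nothing stated shows that it will deliver 70% positive cells.

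Release is a smaller concern. Both gels are substituted cellulose, and similar substitution gives no strong reason to expect digestion to fail, although there will be twice as much to digest.

Since the goal is a supply of CD206-positive cells, there is no benefit in preserving cytokine-free differentiation or comparing gels to learn its cause. Supplying a defined stimulus removes most of the dependence on the material, and any donor preparation can still be qualified with the existing reference antibody.

Use the purchased gel, but add M-CSF at about 50 ng/mL throughout the six days and IL-4 at 20 ng/mL for the final 48 hours, and scale the cellulase to the doubled cellulose mass.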